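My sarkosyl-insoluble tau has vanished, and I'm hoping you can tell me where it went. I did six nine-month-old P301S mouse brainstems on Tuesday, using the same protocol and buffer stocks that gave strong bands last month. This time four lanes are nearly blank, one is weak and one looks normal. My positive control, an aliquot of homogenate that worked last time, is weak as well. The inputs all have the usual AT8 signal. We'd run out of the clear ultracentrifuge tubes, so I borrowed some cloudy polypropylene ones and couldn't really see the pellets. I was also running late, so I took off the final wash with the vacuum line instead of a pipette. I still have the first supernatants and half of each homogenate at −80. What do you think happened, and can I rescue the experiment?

Your pellets probably went up the vacuum line. Sarkosyl pellets are tiny, glassy and easily dislodged, which fits the patchy losses and weak control. Less likely, the tau is still stuck to the borrowed tubes. If you have them, rinse the pellet area with hot SDS sample buffer and blot that.

You can very likely rescue this. If your first supernatants came from a low-speed spin, they should still contain the tau, so repeat the sarkosyl step on them. If it was a high-speed spin, use the homogenates.

Try the control or one sample first, in the usual tubes. Mark the outer wall, pipette off each supernatant leaving a few microliters, and respin after washing. Keep the washes until you've seen the blot, so you can trace any loss.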